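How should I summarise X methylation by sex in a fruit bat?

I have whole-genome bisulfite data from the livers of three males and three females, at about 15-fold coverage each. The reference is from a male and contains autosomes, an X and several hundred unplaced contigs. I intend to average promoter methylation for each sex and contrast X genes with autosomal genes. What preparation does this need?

Begin by checking which of those genes really belong to the X or the autosomes. A male reference without a named Y may contain megabases of Y sequence under other labels. There you would be comparing real male methylation with missing or mismapped female reads. Your bisulfite coverage is enough to check this.

1. Return to depth before any coverage filtering, and enter zeros for uncovered CpGs. Requiring reads in both sexes erases the evidence.

2. Scale each bat by its own autosomal depth.

3. Plot both sexes along every chromosome, widening the windows until autosomal ratios settle. A normal whole-X average does not rule out a misplaced block. Take one mean per unplaced contig, skipping those with 40 or fewer CpG cytosines.

4. For each window or contig, compute S = 1 − (mean female depth / mean male depth).

5. Provisionally call values below −0.5 X-specific, and those from −0.5 to 0.5 autosomal or pseudoautosomal. Values above about 0.7, where females have under 30% of male depth, are candidate Y. Above 0.95 is strong evidence.

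6. Adjust these limits to the peaks in your histogram, and find Sry by homology to see where known Y falls. Stray X and repeat reads can pull its score well below 1. The 0.7 cutoff can miss roughly a quarter to a third of Y fragments, so leave intermediate scores unassigned.

7. Check that each candidate is covered in all three males and much lower in all three females. Any expression should be confined to males, although Sry may be silent in liver. Confirm by PCR on unconverted DNA from both sexes, looking for a male-only product.

8. Take the misplaced blocks and their promoters out of both gene sets, then calculate your methylation averages.

Report those blocks as Y-linked with position unknown, since depth cannot place them along the Y.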